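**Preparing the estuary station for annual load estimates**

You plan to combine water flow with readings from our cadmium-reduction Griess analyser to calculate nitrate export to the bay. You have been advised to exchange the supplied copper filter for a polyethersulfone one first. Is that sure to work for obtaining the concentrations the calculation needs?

Yes, the exchange removes the copper filter's bias. That bias, established in one estuarine system, erases a fifth to most of the signal and carries into calculated loads.

1. Fit 0.45 µm polyethersulfone in plastic fittings even if standards pass, because clean solutions miss the loss.
2. Try regular replacement and inspect for growth, since this fouling control is unproven.
3. Compare any essential copper guard against plastic in freshly collected site water, and remove it if readings drop, because guards cannot be presumed harmless.
4. Flag copper-filtered records, because no fixed factor repairs them. Calculate export from the copper-free data.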